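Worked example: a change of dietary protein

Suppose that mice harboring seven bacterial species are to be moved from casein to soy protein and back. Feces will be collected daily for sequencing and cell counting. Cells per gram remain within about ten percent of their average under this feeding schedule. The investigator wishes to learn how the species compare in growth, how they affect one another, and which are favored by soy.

Fit the usual Lotka-Volterra model to log-ratios, and include growth rates among the quantities to be interpreted. The model takes total load to be fixed. Where load rises and falls greatly, its growth rates can cease to resemble those of an absolute fit, although experience of this is limited to one dataset from antibiotic-treated mice. Here, counts stay within about ten percent of their mean, so mean-scaled load has a variance of about 0.01 at most. That is far from the customary rough limit of 1, and with load this steady all three parameter classes can agree closely.

1. Choose as reference, r, a species found in every sample whose log proportion varies least.

2. For every other species i, use ridge regression to fit

   Δln(p_i/p_r)/Δt = g_i + Σ_j A_ij p_j + b_i u,

   where p denotes proportions and u is 1 on soy and 0 otherwise. The coefficients g, A and b describe growth, interactions and diet response relative to the reference.

3. Restate the diet responses against the species that is steadiest on soy, by subtracting its b from each. This may reveal the direction of strong absolute responses while overlooking weak ones. Having been tried on only one network, it calls for confirming those directions in step 5.

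4. Repeat the fit without each mouse in turn and over a range of growth and interaction penalties. Exclude coefficients whose sign or order shifts.

5. Multiply proportions by mean-scaled counts and fit the absolute model, again with ridge. Subtract the reference species' coefficients from the others and correlate the two fits class by class. Agreement demonstrates consistency, though it cannot prove the models correct.

The last two steps are ordinary practice at any load variance, and nothing about this diet change calls for more. Proceed with the log-ratio analysis, and interpret its stable, concordant growth rates alongside the interactions and soy responses.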